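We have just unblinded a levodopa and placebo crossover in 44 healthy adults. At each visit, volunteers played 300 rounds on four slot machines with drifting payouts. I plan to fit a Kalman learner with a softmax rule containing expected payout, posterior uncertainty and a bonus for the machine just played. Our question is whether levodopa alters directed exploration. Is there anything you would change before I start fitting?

Yes, replace that last bonus with a decaying record of all earlier plays. People repeat older choices too, and because recently played machines are the least uncertain, your model would score this as low exploration. If levodopa reduces both repetition and exploration, the effects could cancel in your estimate.

Begin each visit with H = 0. After each round, multiply every machine's H by 1 − α, then add α to the one played, estimating α between 0 and 1. Predict the next round with P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], keeping your Kalman means as μ. Put hierarchical levodopa shifts on ρ and probit α as well as β and φ. Your answer is the group shift in φ.

For U, try the number of distinct rivals played since that machine's last turn, assigning unplayed machines 3. This can match or beat posterior uncertainty, though its advantage is unsettled.

Cross-validate both uncertainty measures with both repetition terms in each condition, and report all four drug estimates, since yours could move either way. Finally, simulate shifts in only ρ or α and check that φ does not absorb them.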